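Acid hydrolysis is meant to tell you which sugars a cellulose powder contains. The customary hour of swelling suits fine powders, but some coarse grades stay partly undissolved, probably because acid enters them slowly, and glucose reads low.

Culturing a kidney stone is meant to reveal its microbes. Brief hand grinding can give a sterile plate where beating to a slurry gives colonies, probably because the few survivors stay inside the chips. In both cases, material that hasn't been opened looks emptier than it is.

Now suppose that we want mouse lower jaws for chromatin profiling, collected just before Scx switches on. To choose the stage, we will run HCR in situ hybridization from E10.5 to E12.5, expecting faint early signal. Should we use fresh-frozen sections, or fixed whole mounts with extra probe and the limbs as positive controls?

Again we would be trusting a blank from unopened material, where scarce targets are easily missed. The probe is our acid, the jaw our coarse powder, and the limb our easy one. Whole mounts miss early jaw Scx, probably through poor access, so our "before" sample could already be expressing it.

Take the sections. We can't grind, because we need position, and neither extra probe nor a bright limb validates a blank jaw. Freeze heads unfixed, cut serially at 12–20 µm, and fix on the slide for about 15 minutes. Work backward, beyond E10.5 if necessary, until several embryos match no-probe controls, and collect at that stage.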